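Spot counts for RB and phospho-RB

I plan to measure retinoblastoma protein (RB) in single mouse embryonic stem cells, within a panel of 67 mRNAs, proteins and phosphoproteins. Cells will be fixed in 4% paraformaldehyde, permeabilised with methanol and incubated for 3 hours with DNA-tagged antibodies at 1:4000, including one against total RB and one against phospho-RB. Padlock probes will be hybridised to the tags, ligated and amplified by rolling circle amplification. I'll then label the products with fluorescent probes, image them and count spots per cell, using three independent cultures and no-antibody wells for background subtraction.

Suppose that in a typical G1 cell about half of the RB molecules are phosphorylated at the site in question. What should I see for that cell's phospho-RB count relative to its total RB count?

It is tempting to expect half as many phospho-RB spots, but each count is the number of molecules multiplied by the chance that a molecule produces a spot. That chance depends on antibody affinity, epitope accessibility after fixation, DNA tagging, and padlock ligation and amplification.

The ratio would be one half only if those efficiencies matched for the two reagents, and nothing here ensures that. Equal dilution does not give equal occupancy, and severalfold differences between antibodies are ordinary. For illustration, with 1,000 RB molecules, detecting 5% of total RB and 20% of the 500 phosphorylated molecules gives 50 total spots and 100 phospho spots. Replicate cultures repeat this bias, and no-antibody wells only correct background.

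You can still compare the ratio between cells stained together. An absolute fraction requires calibration against a sample of known phosphorylation, processed identically.

The expected ratio is therefore 0.5 multiplied by an unknown relative detection efficiency. The phospho-RB count could be far below half of the total RB count, or even exceed that total.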